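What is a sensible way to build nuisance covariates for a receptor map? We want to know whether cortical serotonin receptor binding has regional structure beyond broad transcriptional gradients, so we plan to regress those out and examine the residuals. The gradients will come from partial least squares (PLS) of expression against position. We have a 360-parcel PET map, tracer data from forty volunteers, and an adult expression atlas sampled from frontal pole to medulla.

Best answer: Your covariates have to be estimated, and you can estimate them either inside the region being analysed or over a much wider span. Broad trends are probably easier to orient over the wider span, where the differences are large. A trend that is oriented badly is also removed badly, and the remainder looks like local structure.

The cortex varies comparatively little in expression, and its gradients may be portions of axes that cross the brain. If you derive them from cortex alone, you could leave some broad patterning in the residuals and call it receptor-specific. Whole-brain gradients can account better for cortical myelination and glycolysis, though that rests on one atlas, and for receptor binding it needs checking.

Fit the PLS on every structure, down to the medulla, and restrict to cortex only when projecting the scores. Adjust for donors with the structures combined, use standardized (|x|, y, z), and cross-validate the number of components, which should be about three. Interpolate the cortical scores, average them in your 360 parcels, and regress binding on them together. Repeat with cortex-only gradients and bootstrap the R² difference. If the wider fit captures more of the broad patterning, it should leave less residual variance.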